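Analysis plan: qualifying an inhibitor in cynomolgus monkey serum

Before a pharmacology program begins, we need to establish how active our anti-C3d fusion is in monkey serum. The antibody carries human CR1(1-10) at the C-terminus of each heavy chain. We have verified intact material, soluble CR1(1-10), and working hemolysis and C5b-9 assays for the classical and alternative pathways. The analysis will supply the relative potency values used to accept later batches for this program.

Relative potency will be estimated separately for each pathway. We will not assume that two CR1 units give twice the potency. In human serum, this format can be expected to be about 6 to 12 times as potent as the monomer in the alternative pathway, but only about twice as potent in the classical pathway. The likely reason is that tethered units engage neighboring C3b molecules, an advantage that C4b-based convertases appear to offer less. That mechanism is inferred, and the ratios must be measured afresh in monkey serum.

1. We will express concentrations as moles of intact protein and titrate both proteins on the same plate, treating serum dilution identically. Human serum will be run as a benchmark.

2. Each series will cover both plateaus. The alternative-pathway series will extend low enough to capture a fusion more than ten times as potent as the monomer.

3. For each pathway and species, we will calculate R = IC50(monomer) / IC50(fusion) and report R/2 as the gain per CR1 unit. Ratios will never be pooled across pathways.

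4. We will confirm the ELISA pattern by hemolysis. A single-CR1 fusion and an untargeted bivalent Fc fusion will separate valency from targeting, and the parent antibody should not inhibit. Binding to monkey C3d will be measured separately.

5. Independent runs of verified lots will define each pathway's monkey-serum limits as the mean of log R plus or minus three standard deviations, converted back to ratios.

6. Later batches will be judged on both results together. If intact material shows the extra alternative-pathway gain, a fall to about 1 to 3 will prompt a check for clipping, regardless of the classical result. Two low ratios will prompt checks of concentration and general inactivation. High ratios will prompt checks for degraded reference, concentration error and aggregation.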